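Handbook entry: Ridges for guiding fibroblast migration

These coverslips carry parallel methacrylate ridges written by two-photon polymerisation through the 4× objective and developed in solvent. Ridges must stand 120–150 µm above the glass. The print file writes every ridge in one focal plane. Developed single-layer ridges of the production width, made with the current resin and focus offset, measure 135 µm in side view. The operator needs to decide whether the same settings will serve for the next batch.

Use the measured 135 µm as the expected height and proceed. Single-layer measurements become misleading when they set the distance between stacked layers, whose weak joins may give way in solvent despite geometric overlap. These ridges occupy one focal plane and have no such joins, so a spacing series on tall blocks would add nothing.

1. Keep the calibrated power, speed and line spacing. They have already produced the required object in a form that survives development.
2. Prepare the coverslips as before, because ridges need the same adhesion to stay in place.
3. Locate the glass surface on each coverslip and apply the same focus offset. The position of the focus determines how much of the voxel lies in the resin.
4. Use the established solvent and washing time, since the measured height includes their effects.
5. Inspect a few developed ridges from the side, and accept the batch if they are continuous and 120–150 µm tall. Inspection comes after washing because underexposed material can look complete and then disappear.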